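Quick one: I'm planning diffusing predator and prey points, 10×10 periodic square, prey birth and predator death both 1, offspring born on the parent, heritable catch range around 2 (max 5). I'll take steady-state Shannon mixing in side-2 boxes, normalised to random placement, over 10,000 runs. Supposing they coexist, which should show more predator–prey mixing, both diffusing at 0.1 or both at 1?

Placing offspring on the parent builds single-species clumps, and predation clears prey from around predators, while diffusion erases both patterns. With rates of 1, a generation lasts about one time unit, so the typical displacement, √(4Dt), is roughly 0.6 at D = 0.1 and 2 at D = 1. At 0.1, families stay well within a side-2 box and prey barely penetrate a catch range of 2, leaving many boxes dominated by one species. At 1, individuals cross about a box or a catch range per generation, so the two species share boxes much more often.

Could the 10×10 wrap-around domain be setting the result? The displacements and typical catch range are well below its width, and even the maximum range only reaches halfway across. Both conditions also share the same domain and normalisation, so its size could shift the values a little but shouldn't reverse their order.

Expect more mixing with both diffusing at 1, closer to the random-placement value, and stronger segregation at 0.1.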